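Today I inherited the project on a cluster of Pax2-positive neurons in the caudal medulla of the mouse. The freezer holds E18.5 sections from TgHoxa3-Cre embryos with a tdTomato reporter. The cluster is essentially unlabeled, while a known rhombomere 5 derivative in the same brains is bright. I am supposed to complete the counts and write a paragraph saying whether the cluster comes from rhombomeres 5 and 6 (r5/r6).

Before I can exclude two segments, I need a driver that covers both completely. TgHoxa3-Cre stops partway through r6, leaving the caudal portion unrecombined. My cluster could come entirely from that portion and look just as it does. The bright control only tells me that Cre worked in r5.

The essential addition is MafB-Cre, whose domain takes in all of r6. Here is my plan.

1. I will set up separate crosses of MafB-Cre, TgHoxa3-Cre and Egr2-Cre to one reporter, choosing a nuclear one so that overlap with Pax2 is easy to score.

2. I will collect matched embryos when these neurons are specified, starting around E11.5. Egr2-Cre marks r3 and r5, so its caudal stripe ends at the r5/r6 border. From there I will measure the caudal reach of the other two lines. Fluorescence next to the otic vesicle will not count as proof of coverage.

3. For every animal in each cross, I will divide the cluster's cells positive for both reporter and Pax2 by all its Pax2-positive cells.

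4. I will read the crosses together. Label in all three indicates r5. Label with MafB-Cre and TgHoxa3-Cre only indicates rostral r6. Label with just MafB-Cre suggests caudal r6. If MafB-Cre leaves the cluster blank despite verified coverage, I can argue for another origin. An intermediate fraction could mean mixed origin or mosaic recombination.

5. I will look for late Cre expression in the cluster, since some differentiated neurons express MafB, as do microglia. If we have a floxed gene these neurons require, deleting it with each driver would provide corroboration.

Any caudal r6 assignment will be an inference from differences between lines. The evidence for that edge is slim, and it may shift with reporter or background, which is why I need my own embryos. Today's paragraph can only say "not derived from r5 or rostral r6, with caudal r6 untested."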